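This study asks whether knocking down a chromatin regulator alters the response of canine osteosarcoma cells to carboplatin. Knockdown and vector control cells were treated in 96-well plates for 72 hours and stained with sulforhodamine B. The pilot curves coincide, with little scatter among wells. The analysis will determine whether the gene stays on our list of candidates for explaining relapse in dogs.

**Primary comparison.** The gene will not be dropped until a longer exposure has been tested. We will run 72-hour and 120-hour exposures side by side in at least three independent experiments. Carboplatin-damaged cells may remain attached and stainable for days before dying, so even precise early curves can conceal substantial resistance.

**Plate requirements.** We will pilot 2,500 to 5,000 cells per well, require untreated growth through 120 hours, and fix a baseline plate at dosing. Lower concentrations will be added because IC50s usually fall with time.

**Estimation.** Signals will be normalized to untreated wells of the same line and duration. We will average log[IC50(knockdown)/IC50(vector)] across experiments and back-transform the mean and its 95% confidence limits.

**Decision rules.** A late separation will trigger a growth-rate correction using the baseline plate, followed by colony formation after washout. Continued overlap will be reported as no detectable effect at 72 or 120 hours. Every ratio will carry its exposure time.

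**Limitation.** Evidence for such concealment is narrow, and the paired durations will test whether it occurs in these cells.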